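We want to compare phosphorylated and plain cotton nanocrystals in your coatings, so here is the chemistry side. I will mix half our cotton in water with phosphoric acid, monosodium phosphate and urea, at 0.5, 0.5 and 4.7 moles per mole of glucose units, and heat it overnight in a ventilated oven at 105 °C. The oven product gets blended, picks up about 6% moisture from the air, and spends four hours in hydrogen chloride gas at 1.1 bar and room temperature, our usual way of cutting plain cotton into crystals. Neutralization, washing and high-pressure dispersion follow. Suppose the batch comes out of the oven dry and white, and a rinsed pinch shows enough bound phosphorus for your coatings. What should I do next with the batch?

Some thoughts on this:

A dry, white product with bound phosphorus shows that phosphorylation worked without obvious charring, but only the tested pinch has been rinsed. The rest still contains its reagents. For every 162 g of cotton, the recipe adds about 282 g of urea, 49 g of phosphoric acid and 60 g of monosodium phosphate, making cellulose only about 30% of the starting solids. Urea decomposes slowly at 105 °C, so much of it probably remains.

Hydrogen chloride cuts plain cotton by dissolving in the thin layer of water on the fibers, creating acid concentrated enough to hydrolyze the disordered regions at room temperature. In this batch, that layer would be loaded with urea and phosphate salts, both of which take up protons. Six percent moisture amounts to roughly two moles of water per mole of glucose units, against as much as five moles of these bases. The gas would first form urea hydrochloride, chloride salts and phosphoric acid, lowering the acidity available for cleavage. Continued supply might eventually overcome this, but the usual four hours could leave long fibers despite considerable gas uptake.

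The bound phosphate groups also consume some acid as their counterions are exchanged, but they are far fewer than the free reagents and should not exhaust the supply. Loss of those groups is another possibility, although phosphate monoesters resist cold acid much better than glycosidic bonds do. Neither concern justifies abandoning the gas treatment, and the soluble residues can be removed without removing the bound phosphorus.

Incomplete hydrolysis caused by leftover urea and salts is a likely risk, so wash the whole batch before it meets the gas. Rinse with water until the washings reach a low, steady conductivity, then dry, blend and let it regain about 6% moisture. As a precaution, treat a small portion for four hours and confirm that it disperses into short crystals before committing the remainder to hydrolysis, neutralization, washing and high-pressure dispersion.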